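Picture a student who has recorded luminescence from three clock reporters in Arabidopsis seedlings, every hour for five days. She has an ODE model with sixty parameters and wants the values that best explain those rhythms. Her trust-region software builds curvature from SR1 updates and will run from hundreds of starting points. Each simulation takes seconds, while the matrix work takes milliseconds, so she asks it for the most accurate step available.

But accurate with respect to what? Her step minimizes a quadratic built from guessed curvature. SR1 can report downward curvature that leads nowhere useful, and a solver free to use every dimension follows such errors faithfully. That is the likely reason exact steps usually buy fewer successful starts per gradient evaluation.

She should give the solver just two directions. First she scales for the bounds. With v the distances to the bounds lying downhill, D = diag(√v), her gradient g becomes ĝ = Dg, and her SR1 matrix B becomes H = DBD + diag(|g|). One direction is ĝ. The other is Newton's, −H⁺ĝ, or the lowest eigenvalue's eigenvector when H is truly indefinite. She makes these the orthonormal columns of Q, minimizes ĝᵀQq + ½qᵀQᵀHQq inside the trust radius, and proposes DQq.

Labs do not all find the same winner, so test this on your own model. Launch both solvers from the same points, and count finishes within two negative log-likelihood units of the overall best. Look at that count, then divide by gradients spent. If exact steps are clearly ahead, use them.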